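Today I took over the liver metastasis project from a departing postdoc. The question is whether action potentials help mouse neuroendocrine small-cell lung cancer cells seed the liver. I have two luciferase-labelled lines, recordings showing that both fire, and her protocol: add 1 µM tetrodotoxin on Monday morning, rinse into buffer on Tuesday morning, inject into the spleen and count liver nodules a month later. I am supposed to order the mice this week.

Tuesday's rinse removes the inhibition just before seeding begins. Worse, a day of silence can leave these cells hyperactive on release, so I could get extra nodules and wrongly decide that firing opposes metastasis.

I need suppression that carries on in the liver, and systemic tetrodotoxin is too toxic. I'll install PSAM4-GlyR and give its ligand, uPSEM817, intraperitoneally at 0.3 mg/kg, five days weekly. Coverage must begin at injection, since a day-three start would only test outgrowth. Modified and unmodified cells will each get ligand or vehicle.

Before ordering animals, I'll verify that opening this chloride channel silences both lines. If withdrawal triggers overshoot, I'll dose at weekends too. I'll also grow colonies with vehicle, uninterrupted tetrodotoxin and her rinse protocol, alongside non-excitable cells, sampling phospho-CREB before, during and several times after block.

Rebound firing remains an inference and the mouse evidence is sparse, so I'll record after washout and pilot first. Fewer nodules only where channel and ligand are combined would implicate firing.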